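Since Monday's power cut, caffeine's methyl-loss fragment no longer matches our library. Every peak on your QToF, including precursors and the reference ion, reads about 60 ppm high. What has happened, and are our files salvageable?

The mass calibration has most likely shifted because the flight tube temperature or voltages changed after the restart. Your files should be salvageable, since the reference ion records the same error. It probably fell outside the automatic correction window.

- Copy the raw files, widen the reference search window to about 100 ppm, and recalibrate both MS and MS/MS data.
- Check that protonated caffeine returns to m/z 195.0877 and its methyl-loss fragment to 180.0642, within about 5 ppm, then repeat the library search.
- Before running more samples, let the vacuum and temperature stabilize, recalibrate in each mode you use, and confirm that reference correction is enabled.

If calibration fails or the drift returns, ask the engineer to check the high-voltage supplies and temperature control.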